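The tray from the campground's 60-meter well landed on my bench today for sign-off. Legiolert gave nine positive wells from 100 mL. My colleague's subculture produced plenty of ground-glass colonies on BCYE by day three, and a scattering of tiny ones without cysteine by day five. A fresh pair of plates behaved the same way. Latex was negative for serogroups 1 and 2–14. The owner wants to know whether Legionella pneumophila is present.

What stands out is how late and sparse the cysteine-free growth is, in an isolate with typical colonies. Certain groundwater L. pneumophila behave this way through repeated transfers and are latex-negative as well. Signing this off as a false positive could therefore hide real contamination.

I'm marking it presumptive L. pneumophila and sending fluid from a positive well for mip qPCR today. MALDI-MS on the existing colonies would also serve, run twice with at least one score above 2.00. Appearance proves nothing alone, so I'll write "confirmed" only once either method names the species.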